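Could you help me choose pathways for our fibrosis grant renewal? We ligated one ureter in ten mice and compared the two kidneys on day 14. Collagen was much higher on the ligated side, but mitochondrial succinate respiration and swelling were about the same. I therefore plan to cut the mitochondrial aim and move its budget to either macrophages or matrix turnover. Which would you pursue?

Keep the mitochondrial aim until you have compared against sham-operated mice. By day 14, the opposite kidney, exposed to extra filtration and circulating injury signals, can also have substantially impaired mitochondria. Your matching results could mean that both sides are affected.

Run a new ligated cohort with concurrent shams, processing all kidneys together at equal protein concentration. For each endpoint, estimate each side against sham and the paired difference, with confidence intervals. Move the budget only if the intervals against sham exclude a deficit worth pursuing.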